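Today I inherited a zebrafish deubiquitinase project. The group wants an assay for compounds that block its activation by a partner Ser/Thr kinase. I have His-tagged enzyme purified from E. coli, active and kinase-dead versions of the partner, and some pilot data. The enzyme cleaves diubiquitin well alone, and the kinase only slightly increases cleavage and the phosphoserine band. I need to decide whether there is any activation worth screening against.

I cannot yet treat the no-kinase lane as unphosphorylated. E. coli has Ser/Thr kinases, so even an enzyme without a kinase domain may arrive modified and switched on. That would leave our kinase little to do. The evidence for this is limited, and I cannot guess how likely it is here. An intact mass showing unmodified protein would let me skip pretreatment. Without one, I need to make my own baseline.

1. I will dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed for solubility, and save an untreated aliquot.
2. I will incubate with lambda phosphatase in its buffer plus 1 mM MnCl₂ for two hours at 30°C, using the dose beyond which the phospho-signal falls no further. A mock without phosphatase will go through every step.
3. I will repurify to remove the phosphatase, making sure it does not share my enzyme's tag. Orthovanadate in every sample is an alternative if the downstream enzymes tolerate it.
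4. I will give stripped enzyme either active or kinase-dead partner for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP, changing the metal if the kinase prefers another.
5. I will blot all samples, divide phospho-signal by His signal, and measure cleavage with equal amounts of enzyme. Kinase alone will show whether that stock cleaves diubiquitin.

The deciding pattern is loss of signal and activity with phosphatase, followed by recovery with active kinase. That would make activation probable, and stripped enzyme would be our screening material. Loss without recovery might just be damage. Full activity after verified stripping would make phosphate dispensable in this assay. A band that resists phosphatase would suggest nonspecific antibody binding or inaccessible sites.

Before claiming a strict requirement, I will need site mapping by mass spectrometry and mutagenesis. Regulation in the fish needs its own experiments.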